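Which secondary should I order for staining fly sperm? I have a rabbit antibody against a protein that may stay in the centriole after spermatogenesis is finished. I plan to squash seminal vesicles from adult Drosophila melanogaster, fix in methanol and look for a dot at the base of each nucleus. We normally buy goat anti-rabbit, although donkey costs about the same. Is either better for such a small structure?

Order an anti-rabbit alpaca VHH nanobody or chicken IgY conjugate instead. Most goat and donkey IgG secondaries light up the centriolar region of mature fly sperm by themselves, so you could get your dot whether or not the protein is there. VHH and IgY appear to avoid this, though few products have been checked. Verify yours by omitting the primary and imaging mature sperm at unchanged settings. Spermatocytes and early spermatids can look clean even with an unsuitable secondary. Since your primary is also IgG, include matched nonimmune rabbit IgG.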